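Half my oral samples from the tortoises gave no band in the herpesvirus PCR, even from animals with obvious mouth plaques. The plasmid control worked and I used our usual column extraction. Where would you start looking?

I'd start with the extracts, because the plasmid shows that the PCR works but says nothing about inhibition or DNA recovery. Take a few negatives from animals with plaques and run each neat, diluted 1:10, and spiked with a little plasmid. Include a host gene PCR, such as 12S rRNA, and a known positive extract.

A band on dilution or a failed spike means inhibitors, likely from plant material or debris in the mouth. Dilute or repurify, and try BSA at about 0.4 µg/µL. If the spike works but the host gene is weak, you recovered too little DNA. Swab firmly at the edge of a plaque and beneath it, since the surface is mostly dead material, and extend the proteinase K digestion. If yield stays low, try a small flocked swab before a stiffer brush, since a device has to hold and release cells as well as detach them. It may not help in tortoise mouths, so compare host gene yield in paired samples before switching.

If the spike and host gene both work, suspect low viral load or primer mismatch. There are several tortoise herpesviruses, and an assay for one can miss another, so see whether the negatives cluster by species or collection. The nested consensus herpesvirus polymerase PCR helps with both problems, and sequencing the product will identify the virus.

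Animals that remain negative may have something else, so test for ranavirus and picornavirus and consider cytology and culture. Keep them isolated meanwhile, as shedding is intermittent, and repeat the swabs in a week or two, adding serology if available.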